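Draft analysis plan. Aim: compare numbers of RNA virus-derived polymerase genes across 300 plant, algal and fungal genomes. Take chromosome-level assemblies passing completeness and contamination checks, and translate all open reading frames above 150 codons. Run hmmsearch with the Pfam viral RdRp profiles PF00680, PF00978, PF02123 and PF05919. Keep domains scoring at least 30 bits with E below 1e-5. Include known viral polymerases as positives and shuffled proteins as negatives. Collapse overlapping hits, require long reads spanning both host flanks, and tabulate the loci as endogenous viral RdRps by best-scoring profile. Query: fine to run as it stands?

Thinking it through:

What could pass these filters without being an integrated viral polymerase? Contaminating viruses are unlikely, given DNA assemblies and long reads across both flanks. Chance matches should be uncommon at these thresholds.

What about real relatives? Reverse transcriptases share the polymerase palm and its catalytic aspartate motifs with viral RdRps. A broad profile such as PF00680 could give some of them modest but passing scores. Plant genomes can carry many thousands of retrotransposon copies, so even a small passing fraction could outnumber true viral insertions. Retroelement load also varies enormously among plants, algae and fungi. Your counts could end up tracking repeat content.

Would the controls warn me? Shuffling destroys the shared motifs, so those negatives would look clean regardless. Viral positives show only sensitivity. Retrotransposons really are integrated, so they pass the flank test. And choosing the best of four viral profiles forces a viral label, because no other explanation gets to compete.

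Could I just raise the cutoff? That would also discard old, diverged viral copies. The length filter already loses badly broken ones, including fungal mitovirus sequences whose UGA tryptophan codons are read as stops. That limits the count to reasonably intact reading frames, but it worries me less than counting the wrong enzyme.

I think reverse transcriptase contamination is a substantial risk, though I cannot predict its size. I would not run the plan unchanged. Keep the search as a first pass, then score every candidate against all of Pfam, including the reverse transcriptase families, and retain only loci that clearly favour a viral RdRp. Add real retrotransposon and group II intron reverse transcriptases as negatives to confirm that this step rejects them before you tabulate.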